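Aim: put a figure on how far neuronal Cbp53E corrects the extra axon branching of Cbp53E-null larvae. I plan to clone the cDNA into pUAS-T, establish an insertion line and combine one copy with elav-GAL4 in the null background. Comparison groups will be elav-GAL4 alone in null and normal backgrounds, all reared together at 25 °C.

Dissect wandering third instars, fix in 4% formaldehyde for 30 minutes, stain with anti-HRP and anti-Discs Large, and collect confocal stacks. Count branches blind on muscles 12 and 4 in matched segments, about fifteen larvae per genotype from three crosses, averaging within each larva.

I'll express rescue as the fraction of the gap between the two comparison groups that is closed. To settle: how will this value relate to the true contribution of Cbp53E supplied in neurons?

Your calculation credits neurons with everything that changes when the UAS transgene is added to the driver-bearing null. Having elav-GAL4 in both comparison groups accounts for the driver, which leaves the question of what the insertion does by itself.

pUAS-T has a minimal hsp70 promoter and inserts at variable sites, so it can give some expression without GAL4. To inflate your figure materially, that leak would have to occur outside neurons and correct a sizeable part of the defect from there, since leak within neurons is still neuronally supplied protein. Basal expression from a single copy is usually far below driven expression. Cbp53E is also a calbindin-like intracellular calcium-binding protein, whose buffering effect should depend on its abundance. Trace amounts in muscle or glia are therefore unlikely to do much, unlike a secreted factor or an enzyme for which very little can suffice. An unusually active insertion is possible, but nothing here points to one.

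The other consideration is dose. The driver may supply more or less protein than the native gene, and a large mismatch could give partial rescue or push branching below normal. That would limit conclusions about endogenous Cbp53E, but it does not distort your stated measurement of how far neuronal supply corrects the defect.

I would expect the fraction, calculated as (null minus rescue) divided by (null minus normal) for each muscle, to be a fair estimate of the true neuronal rescue at this expression level. Any upward bias from leak is likely to be small relative to the scatter in branch counts. Null larvae carrying the insertion without the driver would be an inexpensive confirmation for your particular line, and I expect them to branch much like the driver-only nulls.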